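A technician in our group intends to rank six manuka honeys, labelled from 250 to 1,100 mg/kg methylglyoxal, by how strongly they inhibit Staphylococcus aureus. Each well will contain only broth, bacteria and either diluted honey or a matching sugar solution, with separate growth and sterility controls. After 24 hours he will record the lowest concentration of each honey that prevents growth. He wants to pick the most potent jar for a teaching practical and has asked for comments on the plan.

The plan is sound. With honeys this rich in methylglyoxal (MGO), a reviewer should ask whether catalase will be used to assign part of the activity to peroxide. At 1 mg/mL, that enzyme usually shortens the growth delay caused by reagent MGO in broth. A peroxide figure obtained that way could be too high, although the rescue is not established in honey itself, and it should be accompanied by matched MGO controls.

His wells contain no added catalase, and he is assigning nothing to peroxide. He wants total potency, to which MGO, peroxide and sugar may all legitimately contribute. An ordinary minimum inhibitory concentration (MIC) measures that without correction.

He should prepare all six dilution series in the same way, use a common inoculum, and repeat the assay on separate days. Differences of a single dilution step deserve weight only if they recur. The ranking may depart from the label order, since manuka potency does not strictly follow MGO content. He should run the assay as proposed and choose the jar with the lowest reproducible MIC.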